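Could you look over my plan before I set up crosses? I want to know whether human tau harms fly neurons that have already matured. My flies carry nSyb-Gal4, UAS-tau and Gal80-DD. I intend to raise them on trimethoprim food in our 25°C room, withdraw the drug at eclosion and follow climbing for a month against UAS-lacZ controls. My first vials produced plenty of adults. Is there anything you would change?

The natural first move is to trust the drug and take good eclosion as proof of repression. At 25°C, however, trimethoprim-stabilized Gal80-DD only partly blocks nSyb-Gal4. Your flies could make tau as their neurons develop and emerge already injured, which you would misread as adult toxicity.

The change that matters most is rearing at 18°C while keeping the drug. Cooling probably brings Gal4 output within reach of the repressor.

Set both crosses on 1 mM trimethoprim at 18°C and leave the offspring there through pupation, roughly three weeks. Transfer new adults to plain food at 25°C. Test climbing on day 1 and weekly, with at least five groups of 10–15 males per genotype. Tau flies should start level with controls.

Also score a cellular defect that tau causes, in larvae, day-1 brains and older brains, because a dark reporter can hide harmful expression. Stain on days 1 and 7 to confirm induction.

Support for this schedule comes from a single RNAi line, so pilot it with tau at both temperatures, with and without drug.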